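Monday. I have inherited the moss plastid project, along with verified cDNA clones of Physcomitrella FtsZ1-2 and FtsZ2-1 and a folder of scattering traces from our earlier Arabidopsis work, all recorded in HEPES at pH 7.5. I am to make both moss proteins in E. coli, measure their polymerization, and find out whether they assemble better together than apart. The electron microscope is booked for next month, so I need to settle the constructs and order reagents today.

The decision that matters most is to leave the HEPES recipe in the folder. Both moss proteins aggregate at neutral pH, so neither our Arabidopsis conditions nor an imitation stroma will serve. Extra KCl precipitates them too, and sodium inhibits them. I need glycine, adjusted with KOH.

I will remove 86 N-terminal residues from FtsZ1-2 and 42 from FtsZ2-1, give each a cleavable N-terminal His₆-SUMO tag, and autoinduce at 22–25 °C. From lysis onward they stay in 25–50 mM glycine pH 9.5, 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol, with 0.5 mM GDP to stabilize them during cleavage.

It is unclear which gel-filtration buffer suits which isoform. I will exchange aliquots into pH 9.5 with 150 mM KCl and pH 10.5 with 50 mM KCl, spin them, and choose whichever leaves more protein dissolved.

Every assembly reaction goes in **37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol** at 25 °C. I will start at 7.5 µM protein, comfortably above the threshold of roughly 2 µM, add 5 mM GTP, and read at 350 nm. Single isoforms should lag, and I expect no decline within ten minutes. Lowering the pH or adding potassium to hurry them would only cause precipitation.

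For grids, I will keep the glycerol, incubate with GTP for 5–10 minutes, adsorb for 30 seconds, wash three times with water, and stain with 2% uranyl acetate. I am looking for straight FtsZ1-2 bundles and thinner, curved FtsZ2-1 filaments. Since aggregates also scatter, filaments must be absent without GTP.

To judge cooperation, I will compare 3.75 µM of each with 7.5 µM of either alone.

The solubility evidence is thin and qualitative, so a small pilot comes first. My report must also say that rates at pH 10 may not hold inside plastids.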